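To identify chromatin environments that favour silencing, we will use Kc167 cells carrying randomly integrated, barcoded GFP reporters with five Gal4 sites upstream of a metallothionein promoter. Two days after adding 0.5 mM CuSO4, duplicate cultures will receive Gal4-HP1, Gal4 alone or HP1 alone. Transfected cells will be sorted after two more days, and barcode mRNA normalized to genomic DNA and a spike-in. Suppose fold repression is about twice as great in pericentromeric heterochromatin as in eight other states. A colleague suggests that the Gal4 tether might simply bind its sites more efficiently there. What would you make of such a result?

Every reporter carries the same five Gal4 sites and promoter, so differences in fold repression reflect its surroundings. Gal4 alone accounts for occupying those sites, and HP1 alone checks for effects of untethered protein. Could better binding explain the pericentromeric excess? The sites would need to be easier for Gal4 to reach there than in all eight other states, including open chromatin, whereas heterochromatin tends to restrict access. That would shrink the difference. Local H3K9 methylation and resident HP1 might stabilize the fusion through its HP1 portion, but that would itself be a way for the environment to favour silencing. I would conclude that pericentromeric heterochromatin supports stronger repression by tethered HP1.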